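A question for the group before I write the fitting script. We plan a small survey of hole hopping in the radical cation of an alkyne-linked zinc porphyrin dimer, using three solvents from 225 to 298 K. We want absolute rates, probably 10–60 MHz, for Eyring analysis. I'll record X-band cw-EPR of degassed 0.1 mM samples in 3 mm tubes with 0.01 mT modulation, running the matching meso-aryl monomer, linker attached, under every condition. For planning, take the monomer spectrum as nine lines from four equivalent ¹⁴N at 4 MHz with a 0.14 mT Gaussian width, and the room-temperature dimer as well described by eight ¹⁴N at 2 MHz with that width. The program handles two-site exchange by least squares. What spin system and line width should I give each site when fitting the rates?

The natural model puts four ¹⁴N at 4 MHz on the occupied porphyrin and zero coupling on the other four, swapping them on each hop. The linker-bearing monomer is a good reference for those couplings, and their halving in the dimer supports it. Dilution and degassing should limit collisional broadening, and 0.01 mT modulation is negligible.

Transferring the width is less secure. A Gaussian width in a fluid solution of this radical probably comes mostly from unresolved proton couplings. These are static in the monomer, but in the dimer they switch with the hole just as the nitrogen couplings do. Fast hopping gives twice as many protons at half the coupling, reducing their contribution by √2, from 0.14 to about 0.10 mT if they supply all of it. A fixed Gaussian applied to each site cannot narrow in this way.

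The unchanged width of the room-temperature dimer might seem to justify fixing it anyway. However, rates of 10 to 60 MHz do not fully average a nitrogen pattern spanning 32 MHz, so exchange broadening should remain. The match could therefore reflect proton narrowing offset by that broadening, which is the very signal that carries the rate. Fixing 0.14 mT risks overestimating the faster rates and distorting the Eyring slope despite good fits. Floating the width is little better, since it trades off against the rate.

Each site should therefore carry four ¹⁴N at 4 MHz plus explicit protons, with all couplings zero on the unoccupied ring and swapped on hopping. Use an effective proton set that reproduces the monomer envelope under each condition, and fix only the small residual width as nonexchanging. Confidence in this structure is high, but the division of the width is inferred, so constrain it with monomer proton ENDOR before quoting absolute rates.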